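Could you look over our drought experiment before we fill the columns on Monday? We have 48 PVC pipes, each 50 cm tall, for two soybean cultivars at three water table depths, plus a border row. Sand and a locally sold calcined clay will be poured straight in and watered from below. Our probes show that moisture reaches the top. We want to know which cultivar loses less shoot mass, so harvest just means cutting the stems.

Fit an open-bottomed polyethylene sleeve inside each pipe before filling, even though you will only cut stems. Without one, soybean grown this way can stay small and root shallowly, distorting the controls against which you calculate losses. Sleeve the borders too, because small border plants cast less shade. This effect is unexplained and known from just one setup, but you can check it by comparing shoot mass and rooting depth in several sleeved and bare pipes.

Then postpone sowing until plants have matured healthily in your local clay. Some products carry water well yet leave plants necrotic or dead.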